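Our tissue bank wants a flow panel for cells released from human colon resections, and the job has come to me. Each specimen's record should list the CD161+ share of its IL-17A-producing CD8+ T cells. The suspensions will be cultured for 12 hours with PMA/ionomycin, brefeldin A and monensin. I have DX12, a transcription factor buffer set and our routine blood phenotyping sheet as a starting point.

A blood phenotyping sheet treats CD161 as a surface marker, and copying that would make these records too low. After this much activation, a lot of CD161 has left the membrane, apparently for the cell interior. DX12 can recover at least some of the signal once the cells are permeabilized.

So I will stain viability, CD3 and CD8 first, then fix, permeabilize and block Fc receptors. DX12 goes in with anti-IL-17A for 30 minutes at 4°C, followed by two washes, all in permeabilization buffer. Using permeabilized fluorescence-minus-one gates, I will record CD161+ producers over all CD8+ producers, labelled as surface plus intracellular staining.

Support for this is thin, and I cannot assume it holds for colon. On a few specimens I will try both orders, with and without stimulation. The unstimulated frequencies should roughly match, and the later stain should bring the stimulated-to-unstimulated CD161+ ratio nearer one. If that ratio remains low, I will look at cell death and try a shorter culture.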